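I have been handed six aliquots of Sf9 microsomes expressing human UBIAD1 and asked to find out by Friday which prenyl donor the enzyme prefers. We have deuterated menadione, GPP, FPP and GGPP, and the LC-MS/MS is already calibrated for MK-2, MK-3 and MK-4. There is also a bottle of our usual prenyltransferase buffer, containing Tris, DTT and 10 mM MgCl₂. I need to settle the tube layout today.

A quick ranking in that buffer would flatter the shorter donors. In these microsomes, added magnesium stimulates the GPP and FPP reactions up to 30 mM, whereas GGPP gives the most MK-4 with none added.

So each donor gets its own row at 0, 0.1, 1, 10 and 30 mM added MgCl₂. Each 1 mL tube will hold 100 mM Tris-HCl at pH 8.5, 1 mM DTT, 5 µg protein and 100 nM of each substrate. After three hours at 37 °C, I will stop with ethanol, add internal standard and extract into hexane. I also need mock-infected and DTT-free blanks.

For GGPP, 1 − (rate with added Mg²⁺ / rate without) will tell me what fraction our usual supplement costs. I will present one ranking in a shared buffer and another at each donor's optimum, both labelled with their magnesium concentrations.

Labs disagree here, and purified enzyme can be stimulated by magnesium even with GGPP. I should therefore trust my own curves and check the pH optimum too.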